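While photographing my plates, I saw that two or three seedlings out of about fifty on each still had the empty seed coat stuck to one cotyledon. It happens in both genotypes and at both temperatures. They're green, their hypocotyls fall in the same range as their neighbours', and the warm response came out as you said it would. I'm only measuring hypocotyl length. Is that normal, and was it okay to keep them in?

Yes, that's normal, and you were right to keep them in. The seed coat sometimes catches on a cotyledon as the seedling emerges, particularly on agar, where there is no soil to help pull it off. Two or three in fifty is unremarkable.

Yours are green, their hypocotyls match their neighbours', and they turn up in both genotypes at both temperatures, so there is no reason to think they bias the comparison. A stuck coat would matter more if you were measuring cotyledon area or opening angle.

Carry on measuring as you are. If a coat hides the top of the hypocotyl in a future photograph, nudge it off with fine forceps and retake the picture. For your repeats, just keep the same exclusion rule throughout, such as dropping only seedlings that germinated very late, were damaged or can't be traced clearly.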